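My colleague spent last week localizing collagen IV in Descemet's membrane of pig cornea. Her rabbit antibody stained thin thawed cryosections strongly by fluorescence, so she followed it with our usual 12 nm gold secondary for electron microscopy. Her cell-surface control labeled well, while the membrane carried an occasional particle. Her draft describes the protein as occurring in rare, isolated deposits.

Reporting rare deposits would probably mistake poor gold access for scarce protein. Dense matrix can admit fluorescent antibodies yet hinder bulky gold conjugates, and a surface control cannot reveal this. She should repeat the labeling with three layers, washing between them: the rabbit primary, unconjugated goat anti-rabbit IgG, and gold anti-goat IgG. The middle antibody may reach buried primaries and offer gold more accessible sites. She should block with IgG-free BSA and avoid goat serum. Because the gain is unproven for this target, she needs parallel two-layer, no-primary and no-bridge sections before rewriting.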